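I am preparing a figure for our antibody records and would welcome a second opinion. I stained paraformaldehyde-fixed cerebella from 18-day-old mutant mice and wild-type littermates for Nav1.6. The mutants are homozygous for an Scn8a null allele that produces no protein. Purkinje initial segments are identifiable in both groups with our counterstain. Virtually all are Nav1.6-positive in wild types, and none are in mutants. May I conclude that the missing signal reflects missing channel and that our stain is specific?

You may, and your present slides are enough. The time to doubt a negative segment is when a mutant can still make Nav1.6. Paraformaldehyde or a poor antibody may then hide the protein and create a false deficit, which calls for restaining with glyoxal and a better antibody. Scn8a encodes Nav1.6 itself, however, so your null animals have no channel to hide. Your wild types also show that the stain detects it well.

Finish this as an ordinary knockout validation.

1. Match each section to its animal's genotyping record.
2. Image the same lobules in both groups with identical settings.
3. Select initial segments in the counterstain, then score Nav1.6 with the genotypes concealed.
4. Plot 100 × positive segments / identified segments for every mouse.
5. Show representative images with the same display range, and record the antibody lot, dilution and fixation conditions.

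The legend can state that labelling at Purkinje initial segments depends on Nav1.6 and is specific under these conditions. There is no need to perfuse more animals or change the fixative.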